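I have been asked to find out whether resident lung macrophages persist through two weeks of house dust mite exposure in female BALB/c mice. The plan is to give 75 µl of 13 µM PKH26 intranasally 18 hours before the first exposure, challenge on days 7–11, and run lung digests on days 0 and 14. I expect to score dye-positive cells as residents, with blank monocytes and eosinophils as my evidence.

Neither harvest falls in the challenge week. That is when cells gated as CD11b-positive dendritic cells turn transiently positive in this model. Monocytes and granulocytes stay essentially negative, so my planned evidence would flatter the dye.

I need added harvests, each with dye plus allergen, dye plus time-matched saline, and allergen without dye. Days 8 and 11 are sensible choices, though not known peaks. Four mice per group gives me a screen that could miss a weak signal, so one negative day won't settle it.

I will draw every population's gate before viewing PKH26, separating CD68-low dendritic cells from CD68-high macrophages, and take thresholds from the undyed mice. If dendritic cells are positive, I will try tightening the gates with CD64 and MerTK and confirm that my macrophage results hold.

Day 0 stays, because about four fifths of both alveolar and interstitial macrophages should start labeled. Only the interstitial fraction falls, which pooling would hide. I will exclude dendritic cells by markers and report each compartment's labeled counts and fractions against its own baseline.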